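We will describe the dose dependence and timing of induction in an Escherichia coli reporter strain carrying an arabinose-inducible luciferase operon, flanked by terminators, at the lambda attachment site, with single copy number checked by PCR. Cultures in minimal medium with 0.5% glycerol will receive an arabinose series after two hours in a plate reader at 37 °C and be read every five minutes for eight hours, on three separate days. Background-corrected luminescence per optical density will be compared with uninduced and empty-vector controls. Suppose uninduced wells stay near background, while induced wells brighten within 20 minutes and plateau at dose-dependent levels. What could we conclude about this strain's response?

This pattern would indicate a reporter with low basal activity, rapid induction and an output set by arabinose dose. Because the construct sits in the chromosome, we should consider whether its surroundings could produce that pattern. Transcription from neighbouring genes is limited by the flanking terminators, and substantial read-through into the operon would light up the uninduced wells, which stay near background. Local supercoiling might shift absolute brightness, but every reporter well has the same single copy at the same site and in the same orientation. It would therefore be part of the strain's behaviour that we are describing, and would not account for light that follows the timing and dose of arabinose.

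The direct reading therefore holds. With agreement across the three days, we will conclude that the strain is tightly off without arabinose, responds within 20 minutes and reaches a dose-dependent output at the culture level. We will report plateau luminescence per optical density against concentration, with onset times at five-minute resolution.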